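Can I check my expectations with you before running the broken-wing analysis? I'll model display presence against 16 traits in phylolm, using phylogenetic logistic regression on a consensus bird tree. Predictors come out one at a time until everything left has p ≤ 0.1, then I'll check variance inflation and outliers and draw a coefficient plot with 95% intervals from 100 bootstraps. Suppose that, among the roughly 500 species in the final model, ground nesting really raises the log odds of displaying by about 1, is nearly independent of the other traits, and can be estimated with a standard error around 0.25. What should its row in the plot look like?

Let's put the estimate at 1 on the log-odds axis and go 1.96 standard errors either way. With a standard error of 0.25, that gives us about 0.5 on each side, and the effect sits four standard errors from zero.

Now we can ask whether 100 bootstraps will draw that bar reliably. Each end of a percentile interval depends on the two or three most extreme replicates, so it will wobble between runs. For a roughly normal distribution, the wobble is a little over a quarter of a standard error, or about 0.07 here. Our lower limit would have to move by 0.5 to touch zero, around seven times as far. We may get a slightly lopsided bar, and more replicates would steady the reported limits, but the reading will be the same.

We should also consider backward elimination, which can inflate surviving coefficients and make their intervals too optimistic. That matters most for borderline or correlated predictors. Our threshold corresponds to a z of about 1.65, while ground nesting has an expected z of 4, so it should survive roughly 99% of the time and gain almost nothing from selection. Because it is nearly independent of the other traits, dropping weak ones should barely move it, and its variance inflation factor should be near 1.

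So we expect ground nesting to stay in the model, with a point near +1 and a 95% interval from about 0.5 to 1.5, clearly on the positive side of zero. That corresponds to an odds ratio of about 2.7, with limits of roughly 1.6 to 4.5, assuming we keep the predictor coded as 0 or 1. The actual point could easily land a quarter of a unit either way, carrying the bar with it.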